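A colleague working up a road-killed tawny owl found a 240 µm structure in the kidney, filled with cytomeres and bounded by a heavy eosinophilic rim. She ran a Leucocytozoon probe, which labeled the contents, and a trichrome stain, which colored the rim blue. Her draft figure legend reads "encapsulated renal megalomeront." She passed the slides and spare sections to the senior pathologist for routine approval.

Pairing a probe with a collagen stain is customary, the reviewer replied, but a vessel stuffed with ordinary meronts would give the same picture. She should stain the neighboring section for smooth muscle actin and examine the rim for lining cells, blood within an intact lumen, and side branches. Actin labeling together with vascular anatomy would change the legend to "intravascular meront cluster." Keeping "megalomeront" requires a single enlarged host cell with a giant nucleus. Failing both, the stage remains undetermined. Because these signs are unvalidated, she should confirm them in deeper cuts.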